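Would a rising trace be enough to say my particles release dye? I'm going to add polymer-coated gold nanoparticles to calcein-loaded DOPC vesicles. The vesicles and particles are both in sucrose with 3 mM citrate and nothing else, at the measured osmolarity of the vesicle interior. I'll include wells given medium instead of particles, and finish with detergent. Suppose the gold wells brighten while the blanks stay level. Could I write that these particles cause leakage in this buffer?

Yes, that reading would be right.

A level blank misleads when the medium contains added salt that works together with the particles. With fluid phosphocholine vesicles, 10 nm citrate-stabilised gold releases calcein quickly in the presence of NaCl, while neither the gold nor the salt does much separately. Someone working in saline can therefore see a perfect blank and wrongly give the particles all the credit.

Your vesicles and particle stock are both in sucrose with only dilute citrate, balanced against the interior. There is no added NaCl to act on the bilayer or the particles, and mixing creates no osmotic mismatch. Any release you see on adding your coated gold has happened without that help, and your proposed sentence describes exactly the conditions you are testing.

Go ahead with the plate as designed. Subtract the medium-only wells from the gold wells, divide by the detergent maximum and multiply by 100. Report that percentage as leakage caused by your particles in sucrose-citrate buffer.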